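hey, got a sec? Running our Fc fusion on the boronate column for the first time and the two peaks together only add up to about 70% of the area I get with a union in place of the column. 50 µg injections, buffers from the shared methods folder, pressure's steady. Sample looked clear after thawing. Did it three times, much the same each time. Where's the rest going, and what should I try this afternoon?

My bet is that the rest is sticking nonspecifically to the column, probably hydrophobically, so sorbitol won't release it. First subtract a blank and check that the union peak is on scale. Inject sample buffer through the union too, since anything absorbing there counts as protein. If the shared recipe has less than about 400 mM sorbitol, try that much, since weak eluent can leave sugar-bearing protein behind.

This afternoon, follow a run with a wash of 50 to 100 mM acetic acid, if the column allows, watching 280 nm. A peak absent from a repeat wash suggests retained protein. Then try 5 to 10% acetonitrile in both buffers. If that doesn't help, try 100 to 200 mM extra NaCl instead for ionic sticking. If your fusion is acidic, salt may worsen sticking, so test less too.

If recovery stays low, check by SEC for aggregates, which clear samples can contain. Hold off reporting percent bound until recovery reaches about 90%.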